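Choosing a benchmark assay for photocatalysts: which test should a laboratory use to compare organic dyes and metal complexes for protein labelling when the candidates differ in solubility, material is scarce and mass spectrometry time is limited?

Use BSA labelling with a biotin probe, read by streptavidin blot and normalised to total protein. It measures actual labelling, needs under a nanomole of catalyst per reaction and works at concentrations where most candidates dissolve.

Start with 10 µM BSA, 100 µM probe and 5 µM catalyst in 50 µL PBS, with DMSO fixed at about 2%. Choose the probe class you intend to use, since rankings differ between diazirines, aryl azides and phenols. Irradiate for 0, 2, 5 and 10 minutes, then repeat a time before the plateau in triplicate. Include dark and catalyst-free controls, plus one reference catalyst on every blot.

Check solubility by measuring absorbance before and after centrifugation. Those spectra also show overlap with your lamp, so you don't mistake poor absorption for poor chemistry.

If a candidate won't dissolve, use a water-soluble analogue or test it separately with more cosolvent. Moving the whole panel into a DMSO-rich mixture can skew the ranking. Illuminated deazaflavin, for example, oxidises DMSO to dimethyl sulfone and decomposes faster as a result, so it looks weaker than it is in buffer.

Other assays suit particular needs:

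- A clickable probe with in-gel fluorescence is faster for large panels, provided its channel avoids the catalysts' own fluorescence.
- Probe conversion by HPLC or fluorine NMR helps explain failures, although activation doesn't guarantee labelling.
- An antibody conjugate tested on cells by flow cytometry is better when targeted labelling is the goal.

Retest the leaders on carbonic anhydrase or ovalbumin, because BSA binds hydrophobic dyes and can flatter them. Save mass spectrometry for residue selectivity on the best two or three.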